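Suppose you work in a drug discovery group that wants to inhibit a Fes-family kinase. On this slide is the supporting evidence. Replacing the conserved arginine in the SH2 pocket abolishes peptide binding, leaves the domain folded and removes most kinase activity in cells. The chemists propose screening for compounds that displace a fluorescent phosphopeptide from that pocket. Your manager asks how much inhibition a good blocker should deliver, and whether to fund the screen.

You cannot read that number off the mutant. A blocker keeps ligand out of a normal domain. The mutation keeps ligand out too, but it may also disturb the SH2 surface that presses on the kinase and activates it, even though the fold survives. If that is why activity fell, your chemists could make an excellent blocker that inhibits nothing.

So before you spend the money, ask for ¹H-¹⁵N HSQC spectra of the labelled wild-type and mutant domains, in identical conditions and with empty pockets. Score each assigned residue as Δδ = √[ΔδH² + (0.14 × ΔδN)²]. On the active structure, colour those about two standard deviations above background, plus those that vanish.

Is the colour all in the pocket? Then the mutant is a more credible stand-in for a drug. Does it reach the kinase interface? Then lost binding might account for all of the effect or none. This behaviour is known from just one Fes substitution, and shifts alone do not prove damage. Find a cleaner mutant, or see whether ligand stimulates purified wild-type enzyme, and then decide.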